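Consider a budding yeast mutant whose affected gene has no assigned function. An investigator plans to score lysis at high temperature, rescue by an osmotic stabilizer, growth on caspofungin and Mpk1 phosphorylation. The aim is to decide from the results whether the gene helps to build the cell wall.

Such data arise when a wall struggles to contain its cell. Lysis records failure of the envelope, and external sorbitol prevents it by reducing the osmotic difference. Caspofungin adds a burden by inhibiting glucan synthesis, and Mpk1 phosphorylation reports the cell's response to wall stress. None of these readouts says where the stress began, so their agreement cannot establish a fault in biogenesis.

A second origin exists. In diploid Saccharomyces cerevisiae S288c, loss of RGC1 and RGC2 impairs glycerol export through Fps1, and the retained glycerol causes the whole pattern. Raised turgor is the probable link, though it has not been demonstrated. Each step of the method follows from the need to separate these origins.

First, retention predicts an enlarged pool even without stress. Harvest log-phase cells from YPD and calculate G = intracellular glycerol / (A600 × culture volume harvested). Then calculate R = G(mutant) / G(wild type). Include fps1Δ, which must read high for a normal result to be credible.

Second, a poorly built wall is expected to digest quickly, whereas the rgc1Δ rgc2Δ diploid digests slowly. Grow cells at 30°C, wash them, and resuspend them in water at an A600 of roughly 0.7. Supply Zymolyase 20T at 150 µg/ml and plot A600(t) / A600(0), with wild-type and no-enzyme curves. The plot describes susceptibility to enzyme and leaves mechanical strength undetermined.

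Third, removing a cause should remove its effects. If R shows a several-fold excess, block synthesis by deleting GPD1 and GPD2 together, then score lysis, Mpk1 and caspofungin again.

Fourth, less glycerol might also benefit a defective wall. A known wall mutant must therefore receive the same deletions before suppression can be interpreted.

When glycerol is high and suppression is specific to the candidate, investigate glycerol handling, beginning with epistasis against fps1Δ. When R is near one, investigate the wall and its signaling pathways.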